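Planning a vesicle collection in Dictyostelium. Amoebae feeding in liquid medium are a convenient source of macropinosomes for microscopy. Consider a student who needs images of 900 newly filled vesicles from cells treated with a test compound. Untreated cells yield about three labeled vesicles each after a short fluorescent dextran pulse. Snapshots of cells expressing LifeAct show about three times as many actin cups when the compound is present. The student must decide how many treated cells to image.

The starting figure is the target divided by the control vesicle yield, here 900/3, or 300 cells. Reducing it to 100 would assume that three times as many cups produce three times as many vesicles.

Two steady-state relations show why this need not hold.

Cups present = initiation rate × cup lifetime.

Vesicles formed per minute = initiation rate × fraction of cups that close.

A compound that merely triples cup lifetime triples the snapshot count and adds no vesicles. The student would finish with a third of the collection. Intact Hydra illustrates the risk, since gadolinium enriches its cups without a detectable gain in dextran-filled vesicles, although the reason is unresolved.

Other compounds and organisms may raise both readouts, so the amoebae need their own test. Pulse treated and control cells side by side in at least three independent cultures, wash, and count filled vesicles per cell. Reduce the workload only by a gain seen in that count. If the readouts disagree, film actin and dextran together, with several frames per cup lifetime, and score the fraction of cups that leave a filled vesicle.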